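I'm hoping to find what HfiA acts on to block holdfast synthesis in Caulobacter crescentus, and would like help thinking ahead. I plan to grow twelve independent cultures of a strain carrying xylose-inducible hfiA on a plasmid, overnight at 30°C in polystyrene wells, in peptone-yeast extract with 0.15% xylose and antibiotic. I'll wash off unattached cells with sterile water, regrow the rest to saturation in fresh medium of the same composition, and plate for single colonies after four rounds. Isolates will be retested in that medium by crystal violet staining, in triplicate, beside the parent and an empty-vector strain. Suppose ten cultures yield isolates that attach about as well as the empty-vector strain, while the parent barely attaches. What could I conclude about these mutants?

Your selection rewards a break anywhere between xylose and holdfast inhibition. Xylose must induce the promoter, the plasmid must produce functional HfiA, and HfiA must act on its target. The antibiotic retains the resistance marker, but does nothing to preserve hfiA or its promoter.

Many deletions, insertions and point mutations could disable that cassette, whereas target mutations must escape inhibition while preserving holdfast synthesis, which probably allows only a few substitutions. Multiple plasmid copies delay the appearance of cassette defects, but they can segregate over your rounds of growth. Washing then retains both classes, and crystal violet cannot distinguish them, because a broken construct effectively is an empty vector. Expression failures are therefore likely to make up a substantial share, quite possibly most, of your isolates.

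You could conclude that you have ten independent mutants with restored attachment, but not that they resist HfiA or identify its target. Sequence each plasmid's promoter and insert, and test whether it still blocks attachment in a fresh host. Then cure each isolate and introduce fresh hfiA plasmid. Those that still attach while producing HfiA merit genome sequencing, followed by reconstruction of candidate mutations in the parent, starting with genes hit in several cultures.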